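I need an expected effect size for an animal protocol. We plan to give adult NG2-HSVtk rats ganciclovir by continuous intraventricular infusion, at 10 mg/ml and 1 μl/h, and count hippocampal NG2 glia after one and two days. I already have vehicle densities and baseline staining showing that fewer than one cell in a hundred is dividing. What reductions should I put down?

Put down about 85% loss after one day and more than 99% after two. Do not soften those figures to allow for the low baseline division rate. That rate describes undisturbed tissue. Once cells start dying, their neighbors divide to replace them and become sensitive to the drug, a cycle that appears to reach nearly the whole population within two days.

State your dose as concentration × flow × 24, which is 240 μg daily. For predicted densities, multiply the vehicle value by about 0.15 for day one and by less than 0.01 for day two. Allow for wide scatter on day one.

Verify the loss by counting NG2/Olig2 double-positive cells in each hemisphere, and make sure Olig2-positive cells lacking NG2 have not increased. Include BrdU during infusion to test recruitment, and drug-treated wild types to test specificity. List inflammation and substantial neuronal death among the expected harms.

Outcomes differ between laboratories, so write in a pilot to confirm the timing in your colony.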